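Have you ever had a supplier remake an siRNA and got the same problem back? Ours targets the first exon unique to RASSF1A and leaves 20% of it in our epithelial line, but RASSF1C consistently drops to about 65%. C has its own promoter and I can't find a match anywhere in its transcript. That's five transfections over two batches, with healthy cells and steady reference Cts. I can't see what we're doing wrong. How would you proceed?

I haven't ordered oligos myself, but a remake will reproduce anything caused by the sequence, and I doubt you're doing anything wrong. An siRNA against one isoform often lowers or raises the others, usually by less than the target changes, even with separate promoters and no sequence match. Yours still cuts the A/C ratio to about 0.3 of control, so I'd keep it and order three different siRNAs within the A-specific region instead of a third batch.

First, check that your C assay really is specific. A and C share their downstream exons, so one primer must sit in C's unique first exon, or losing A will look like losing some C.

The cause of such shifts is uncertain. Losing A may itself lower C, or there may be a seed-mediated off-target effect, either on C or on something regulating it. Six or seven matching bases can suffice, so an ordinary search misses it. Check C's 3′ UTR for complementarity to positions 2 to 8 of either strand, and try 1, 3 and 10 nM, since seed effects often fade before the intended knockdown does.

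Run the new siRNAs beside the original, a mock, a non-targeting control and a C911 version of the original, which retains the seed but loses target cleavage. Measure A, C and total RASSF1 for each, expecting C to vary between siRNAs. A phenotype is best attributed to A if it holds whichever way C moves and differs from that of C knockdown.

If C falls with C911, the shift is off-target, so favour the new sequences. If every effective siRNA lowers C, try rescuing with siRNA-resistant RASSF1A. Recovery of C would point to real regulation worth following up.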